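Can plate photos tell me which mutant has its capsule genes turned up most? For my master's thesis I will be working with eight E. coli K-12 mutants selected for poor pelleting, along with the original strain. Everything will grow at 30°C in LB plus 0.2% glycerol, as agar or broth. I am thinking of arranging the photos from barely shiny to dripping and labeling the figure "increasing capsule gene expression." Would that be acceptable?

In these mutants, grown as you describe, the slimiest strain on agar has the lowest capsule gene expression in broth. Less slimy strains can be several times higher at 24 hours, so your label would mislead. Shedding of the polymer is the favored explanation, though it is not proven.

Get the order from quantitative reverse-transcription PCR of wza, a capsule gene. Keep your medium and temperature, and take both exponential and 24-hour samples because the order can shift. For each strain, subtract the 16S rRNA threshold cycle from the wza threshold cycle. Subtract the parent's difference from that, and call the result d. With efficient primers, expression relative to the parent is 2^(−d).

Take care when collecting cells, since attached polymer keeps them afloat. First spin 1 ml for 10 minutes at 3,300 × g, comparing mid-depth turbidity before and after. If it clears like the parent, harvest at least that hard. If not, save the liquid, try a stronger, longer spin, and confirm recovery.

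Caption the photos "colony appearance," and plot expression from the PCR.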